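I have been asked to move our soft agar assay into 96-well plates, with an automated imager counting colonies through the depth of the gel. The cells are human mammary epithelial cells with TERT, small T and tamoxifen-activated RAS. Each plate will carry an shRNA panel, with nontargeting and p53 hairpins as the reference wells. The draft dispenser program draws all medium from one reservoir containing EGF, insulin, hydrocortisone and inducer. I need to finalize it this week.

My main concern is that single reservoir. With uninterrupted supplements, p53-intact cells can make so many colonies that the p53 hairpin adds little. The imager would count those background colonies accurately and leave me with no useful assay window.

I need two media. The plating medium will contain inducer but no EGF, insulin or hydrocortisone, and it will supply the base agar, cell agar and overlay. I will wash the cells free of supplements before loading them. The second medium, with inducer and all three supplements, goes on at day 3 and every two to three days afterward, until imaging at about three weeks. Those first lean days should suppress the nontargeting wells much more than the p53 wells.

Dispensed volumes must match, because the equilibrated concentration is roughly feed concentration × feed volume ÷ total well volume. Adding 100 µL to 100 µL gives half strength.

I cannot assume three days is optimal in this format, so my first plate will compare both feeding schedules using only the reference hairpins, with and without inducer.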